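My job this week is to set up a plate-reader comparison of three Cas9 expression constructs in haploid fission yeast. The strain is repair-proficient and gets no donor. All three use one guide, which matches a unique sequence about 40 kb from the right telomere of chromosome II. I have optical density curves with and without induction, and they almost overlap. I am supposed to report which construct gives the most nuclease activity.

A growth curve depends on cuts harming cells, just as a colony count does. If this tip holds nothing essential, cells can shed it, degrade inward by something like 20 kb, and recombine at a repeat to gain a new end. The guide then has no target, and growth may barely pause.

I will check for essential genes distal to the cut, then look inward as far as the first essential gene for repeats shared with other ends. The evidence comes from I-SceI and is limited, so I will test my own case with active and dead Cas9. Quantitative PCR across the target in the first hours, normalized to an uncut locus, will show whether cutting is efficient despite normal growth.

The main fix is a guide against an internal site, with essential genes on both sides and no nearby flanking direct repeats. After verifying that it cuts and kills, I will compare induced with uninduced growth, normalized to a control lacking a target. If all three constructs stop growth, I will weaken induction until they separate.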